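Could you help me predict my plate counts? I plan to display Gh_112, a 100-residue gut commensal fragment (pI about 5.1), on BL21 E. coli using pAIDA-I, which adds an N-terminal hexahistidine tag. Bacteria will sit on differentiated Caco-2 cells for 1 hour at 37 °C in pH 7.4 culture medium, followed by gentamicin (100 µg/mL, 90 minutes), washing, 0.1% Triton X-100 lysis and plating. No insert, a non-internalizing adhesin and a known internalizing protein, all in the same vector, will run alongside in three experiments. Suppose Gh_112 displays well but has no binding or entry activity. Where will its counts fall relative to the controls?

I'll follow the bacteria from inoculum to colony. During the first hour, BL21 displaying an inert fragment can settle on the monolayer, but it has no efficient way in. Gentamicin then kills nearly everything outside, washing removes the drug and loose bacteria, and Triton releases the few that were sheltered or incidentally engulfed. E. coli tolerates 0.1% Triton well, so most of those should form colonies.

Could the hexahistidine tag supply an entry route by turning cationic? With a side-chain pKa near 6, only a few percent of its histidines are protonated at pH 7.4, and the fragment itself should be net negative. Substantial charge would need a much more acidic medium or an endosome, which comes after entry. The controls share the tag anyway, so I can dismiss this.

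I also wonder about surface-bound bacteria escaping gentamicin. Ninety minutes at 100 µg/mL should leave few, and these would mainly raise the adhesin's count, since Gh_112 doesn't bind.

I expect Gh_112 to give low background counts, about equal to no insert, similar to or somewhat below the non-internalizing adhesin, and far below the internalizing protein, roughly by one to three orders of magnitude depending on that control's strength.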